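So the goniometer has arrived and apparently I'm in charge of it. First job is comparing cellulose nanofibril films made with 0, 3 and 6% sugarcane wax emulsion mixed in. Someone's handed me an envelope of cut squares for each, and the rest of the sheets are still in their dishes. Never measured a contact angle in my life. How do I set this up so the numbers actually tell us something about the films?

I'd measure water drops on fresh strips from the dishes, keeping the air side and dish side separate. Wax can rise during drying and the dish leaves its own texture, so the two faces may differ more than your formulations do. Mark the top before peeling. Unless the envelope squares have their faces marked, use them for practice.

Condition the strips for 48 hours at about 23 °C and 50% relative humidity, or over saturated magnesium nitrate. Handle the edges with tweezers and stick them flat to slides with double-sided tape, without wiping the surface. Level the stage, fill a clean syringe with ultrapure water, and focus until the drop outline is sharp. Try clean PTFE first, which should give roughly 105 to 115°.

Form a 3 µL drop, touch it gently to the film and withdraw the needle. Record video for 60 seconds, because nanofibril films absorb water and swell. Compare angles at one fixed time, say 2 seconds, averaging left and right and using the same fit throughout (ellipse is fine). Check the baseline yourself, since the software often misplaces it. Tilting the camera down about 2° shows the drop's reflection, and the baseline goes where the two meet.

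Aim for five drops per face, each on a fresh spot, on three independently cast sheets per formulation, alternating between formulations as you go. Average each face of each sheet, then report the mean and standard deviation across sheets. With only one sheet each, call the comparison preliminary.

Expect the control to be well below 90°, with wax probably raising it. A much larger rise on top, relative to the same face of the control, suggests wax has collected there, though roughness also affects the angle. A similar rise on both faces doesn't prove the wax is evenly dispersed, since it could have collected at both. Export drop volume and base width too: a widening base at constant volume means spreading, while losing volume faster than on PTFE means absorption. If the real goal is a moisture barrier, you'll also need vapour permeability measurements.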